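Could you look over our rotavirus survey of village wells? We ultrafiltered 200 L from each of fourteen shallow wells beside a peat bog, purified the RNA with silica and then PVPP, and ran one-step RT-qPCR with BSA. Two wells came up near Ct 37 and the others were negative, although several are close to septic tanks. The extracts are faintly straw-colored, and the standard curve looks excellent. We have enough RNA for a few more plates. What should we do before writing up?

That straw color suggests that peat humics survived both columns, and BSA by itself may leave their inhibition almost untouched. Repeat the assay with 25 ng/µL T4 gene 32 protein and 400 ng/µL non-acetylated BSA in the final reactions, including standards. The extra protein probably assists reverse transcription and could bring signals forward by several cycles. It is lightly tested and has had mixed success elsewhere, so compare your old and new mixes using rotavirus RNA spiked into each extract and into water. Treat negatives still delayed beyond about two cycles as inconclusive.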